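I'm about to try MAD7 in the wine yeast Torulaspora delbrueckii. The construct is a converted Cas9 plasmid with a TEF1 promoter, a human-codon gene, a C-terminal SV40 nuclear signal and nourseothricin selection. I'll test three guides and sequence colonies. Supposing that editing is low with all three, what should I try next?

All three would share a transport tag chosen for another protein. Tags don't move every cargo equally, and undelivered protein passes for dead protein. For example, the tag that lets rapamycin drag proteins to a membrane scarcely budges DAAM1, which is probably caught on actin. Your MAD7 could be missing the nucleus while you blame expression.

In Komagataella phaffii, replacing SV40 with the signal from its own Set7 protein can improve MAD7 editing tenfold or more, though whether it delivers more enzyme or avoids a toxic excess is unknown. Recoding for that host can instead kill editing and cut colony yield.

Your yeast may differ, but I'd change the signal before recoding. Compare one C-terminal Set7 signal with SV40, scoring 40–70 random colonies each and recording yields. If you add other coding sequences, test each with both signals, because the best signal can depend on the gene.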